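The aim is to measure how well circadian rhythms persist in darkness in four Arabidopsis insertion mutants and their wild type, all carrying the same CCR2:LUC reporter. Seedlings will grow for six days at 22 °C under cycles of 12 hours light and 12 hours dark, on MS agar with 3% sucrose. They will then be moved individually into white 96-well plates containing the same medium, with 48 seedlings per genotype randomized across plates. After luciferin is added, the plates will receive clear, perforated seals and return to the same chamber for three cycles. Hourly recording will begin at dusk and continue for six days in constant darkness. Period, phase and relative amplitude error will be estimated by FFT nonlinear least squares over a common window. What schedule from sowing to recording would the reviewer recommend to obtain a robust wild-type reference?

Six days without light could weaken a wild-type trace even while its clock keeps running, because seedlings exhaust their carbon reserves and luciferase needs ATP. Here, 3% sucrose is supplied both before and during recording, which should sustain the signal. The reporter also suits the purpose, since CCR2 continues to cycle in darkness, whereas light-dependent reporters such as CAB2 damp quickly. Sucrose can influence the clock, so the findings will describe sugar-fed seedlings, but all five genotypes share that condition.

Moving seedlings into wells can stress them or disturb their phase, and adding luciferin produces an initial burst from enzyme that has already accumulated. Three recovery cycles look like a sensible answer, but limited experimental evidence suggests that they can weaken the reference, an outcome the protocol itself would not predict. On 3% sucrose, each extra cycle in the wells tends to increase the damping of CCR2:LUC in subsequent darkness and delay its phase by about an hour. After three, roughly a quarter of seedlings may give no usable fit. The cause is unknown, and the effect may vary between laboratories, so one spare wild-type plate held for three cycles would be a useful local check.

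The recommended schedule is six days of entrainment on the growth plates at 22 °C, transfer and luciferin addition late in the last light period, and six days of hourly recording from that same dusk. The initial burst and immediate handling effects can be left out by fitting hours 24 to 144 for every genotype. Failed fits should be reported and assigned a relative amplitude error of 1, since dropping them would conceal the very loss of persistence that the experiment is meant to measure.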